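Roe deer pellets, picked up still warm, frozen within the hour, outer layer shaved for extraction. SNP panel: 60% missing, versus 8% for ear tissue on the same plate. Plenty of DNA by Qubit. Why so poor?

Most likely, very little of that DNA is deer, and freezing then shaving is my first suspect, even with such fresh pellets. The deer cells sit mainly in the surface mucus, and shavings probably recover few of them while bringing along plenty of gut contents. Qubit counts bacterial, fungal and plant DNA too, and the host share in faeces is often only a few percent or less. If you normalised pellets and tissue to the same concentration, the pellet wells got far less template.

Next time, wash before freezing. Put each fresh pellet in a roomy tube with your kit's starting volume of lysis buffer (800 µl of CD1 for PowerFecal Pro), shake well without breaking it, and remove it. Freeze the liquid promptly at -20 °C and extract it within a month. The gain is uncertain in roe deer, so first compare washed and shaved pellets from the same droppings.

The other good candidate is inhibition by tannins and other polyphenols, which are abundant in a browser's diet. Degradation is much less likely with such fresh material, unless it thawed along the way.

To tell them apart, take about eight extracts, good and bad, and run a short, single-copy nuclear deer qPCR on each, neat and at 1:10, with ear DNA as the standard. Clean extracts should come up about 3.3 cycles later when diluted. A late signal with that normal shift means too little host DNA, while a much smaller shift, or an earlier signal, means inhibition.

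If host DNA is low, shake two or three intact spare pellets in lysis buffer and extract the wash, or swab them as they thaw with a swab wetted in buffer, though either may work less well after freezing. Elute in 50 to 75 µl, and load by qPCR value, aiming for at least a few hundred picograms of deer DNA per reaction. For the existing extracts, try the maximum input volume and, if your platform allows, a multiplex preamplification of about 14 to 18 cycles.

For inhibition, use an inhibitor removal column or dilute 1:5, and add BSA at about 0.4 µg/µl. Test the changes on a dozen samples in duplicate before redoing the plate, since heterozygote dropout can persist even when call rates improve.

If your panel is a hybridisation array or RAD based, these fixes may not be enough, as both cope badly with mostly foreign DNA. In that case, switch to short amplicons, such as GT-seq, or to targeted capture.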